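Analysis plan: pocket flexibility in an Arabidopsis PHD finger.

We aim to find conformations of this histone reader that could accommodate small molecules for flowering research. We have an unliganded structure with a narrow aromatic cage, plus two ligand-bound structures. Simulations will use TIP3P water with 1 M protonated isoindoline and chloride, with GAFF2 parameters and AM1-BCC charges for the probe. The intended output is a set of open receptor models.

Solvent mixing will be assessed before any pocket analysis. Positive charge does not ensure that these probes disperse, because their rings can π-stack, probably helped by counterion screening. Going straight to production could leave too few free probes and make a flexible cage look rigid.

1. We will run an unmodified pilot and calculate cluster sizes and the radial distribution function between ring centres. Persistent stacks with a strong peak at 3.5–6 Å will count as aggregation. If the probes mix, we will leave them unchanged.

2. If they aggregate, each will receive an uncharged dummy atom fixed at its aromatic ring centre. Dummy pairs will follow U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], with Rmin = 12 Å and ε = 0.0001 kcal/mol. The Amber entry, Rmin/2, will be 6 Å.

3. We will zero the dummy's Lennard-Jones terms with every other atom type using ParmEd's changeLJPair, since it would otherwise repel water and cage residues.

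4. Production will begin only once the stacking peak has gone and the distribution plateaus near one. We will start with ten 20 ns replicas, discarding the first 10 ns of each for mixing.

5. Separate runs will use pyrimidine as a neutral probe, because different probes can favour different conformations.

6. Frames will be clustered on cage side-chain RMSD. Closed states usually dominate, so we will also examine minor clusters, judging opening by pocket volume, cross-cage distance and visual inspection.

7. We will dock the known ligands into candidate open states, aiming for an RMSD below 2 Å.

Support for this correction is confined to one probe and force field, and says nothing about real solutions. Our report will also note that the repulsion can stop several probes from occupying one pocket.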